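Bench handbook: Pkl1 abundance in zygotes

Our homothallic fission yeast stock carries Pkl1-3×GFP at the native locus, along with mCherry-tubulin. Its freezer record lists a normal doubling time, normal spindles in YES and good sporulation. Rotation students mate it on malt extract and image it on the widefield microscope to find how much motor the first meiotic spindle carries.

A tagged motor can pass all those checks and still be partly defective in meiosis I.

1. Film tagged and untagged cells in YES mitosis, malt-extract mitosis and meiosis I, to separate medium from division type.
2. Continue through breakdown and score protrusions, since this fusion produces them in anaphase.
3. Compare length and duration phase by phase, because metaphase can be prolonged, with a short spindle, after normal assembly.
4. Measure background-subtracted GFP over tubulin only where the strains match, normally one minute before the metaphase plateau. Later values describe a disturbed spindle.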